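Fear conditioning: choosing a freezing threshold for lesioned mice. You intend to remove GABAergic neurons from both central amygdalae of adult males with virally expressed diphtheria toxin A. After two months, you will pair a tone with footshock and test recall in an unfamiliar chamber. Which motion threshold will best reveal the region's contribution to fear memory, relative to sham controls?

Two months after this ablation, essentially all males are epileptic, presumably through disinhibition of the posterior basolateral amygdala. Unfamiliar surroundings favor seizures, and any motion threshold can count a seizure or its aftermath as freezing. Film both groups through a new-cage transfer, score seizures blind on the modified Racine scale and review unexplained deaths. Given twitching, clonus, falls or unexplained stillness, start with synchronized video and EEG during recall, including the transfer, in some mice from each group. If they seize, report freezing as an outcome of a lesion that also causes epilepsy.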